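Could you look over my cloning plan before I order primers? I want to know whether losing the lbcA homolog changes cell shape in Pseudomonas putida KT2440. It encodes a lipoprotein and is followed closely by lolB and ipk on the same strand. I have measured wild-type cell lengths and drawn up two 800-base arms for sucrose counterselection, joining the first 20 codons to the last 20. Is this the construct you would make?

A quick attempt could return only wild type and persuade you that a dispensable gene is essential. Both lolB and ipk are essential, and your deletion could remove an internal promoter or destabilize their transcript despite keeping the frame.

In P. aeruginosa, this gene resists in-frame deletion but can be replaced by the gentamicin cassette aacC1, only in the operon's direction. I would follow that precedent, although it is thin, rescue by the cassette's promoter is untested, and transfer to P. putida is an inference.

1. Put aacC1 between your arms, pointing toward lolB, with its own promoter and no terminator after it.
2. Preserve the lolB ribosome-binding site and start codon, including any overlap with lbcA.
3. Counterselect on sucrose plus gentamicin to eliminate wild-type revertants.
4. Confirm loss of the vector and every intact lbcA copy, since single crossovers also resist gentamicin.
5. Leave the cassette in, because the strain may depend on its promoter.

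Compare lolB and ipk transcripts with wild type, since envelope genes also affect shape. Credit a shape change to lbcA only if that gene alone reverses it in trans.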